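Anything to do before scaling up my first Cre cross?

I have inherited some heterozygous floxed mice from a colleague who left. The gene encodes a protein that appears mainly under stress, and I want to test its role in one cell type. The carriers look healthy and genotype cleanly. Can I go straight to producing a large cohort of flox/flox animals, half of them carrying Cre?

**Best answer:** Find out whether anyone has compared this stock's Cre-negative homozygotes with wild types after stress. If it passed, carry on. Most floxed alleles are fine, but healthy carriers and clean PCR can hide a recessive defect that leaves your controls deficient and shrinks the apparent effect of Cre.

Take floxed Atf4 MGI:4360510, whose cassette disrupts the donor site following exon 1. It is reported to be a knockout even without Cre. The support is narrow, with protein examined in one tissue from one colony, but I would treat it as null unless shown otherwise.

For an untested line, do the following.

1. Ask the original supplier about homozygotes, and read later users' methods sections. For future imports, request DNA and tissue first.
2. Sequence across each insertion and align it to the normal gene. Include splice sites of noncoding exons. Excising a selection cassette may leave a broken junction broken.
3. Mate your heterozygotes without Cre. Test whether a quarter of weanlings are homozygous, track survival, and look for known knockout traits.
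4. Stress homozygous and wild-type littermates and measure the protein, preferably in your target tissue. **This step matters most**, since resting samples may all be blank. Subtract background, normalize for loading, and divide the induced homozygote value by the induced wild-type value.
5. Verify the stress with a marker that does not depend on your gene. Examine downstream targets, and use RT-PCR if splicing looks suspect. Blank induced wild types mean the assay needs work.

Read the ratio against the spread among wild types. If it is around one, the animals are normal, and Cre eliminates the protein, your plan stands. If it is intermediate, you have a hypomorph and need wild types in every experiment. If it is around zero, switch to a validated allele or targeted knockdown. You could still breed the old line from heterozygotes as a whole-body knockout.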